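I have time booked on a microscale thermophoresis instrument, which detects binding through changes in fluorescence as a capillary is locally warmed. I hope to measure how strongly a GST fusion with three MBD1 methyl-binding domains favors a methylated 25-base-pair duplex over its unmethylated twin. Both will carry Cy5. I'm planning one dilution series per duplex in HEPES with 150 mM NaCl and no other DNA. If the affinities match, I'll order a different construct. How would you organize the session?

Make NaCl a variable before you judge the construct. In fluorescence polarization on short DNA without competitor, this fusion has little or no preference for methylation at 150 mM NaCl, but discriminates well at 300–400 mM. That result isn't uniform across labs, and whether it extends to thermophoresis is unsettled. If it does, your plan would give two similar curves and lead you to replace a good protein.

1. Prepare 20 mM HEPES, pH 7.4, to give final NaCl concentrations of 150, 300 and 400 mM. Count the salt contributed by the protein stock, and keep any other additives constant.

2. In each buffer, make a protein dilution series running from several micromolar down to low nanomolar.

3. Split each series between the two duplexes, using 10–20 nM DNA if that gives adequate fluorescence. These six series are the essential part of the session, because you need to see how both duplexes respond to salt.

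4. Let the samples equilibrate, then read them with the same temperature and instrument settings. Inspect the traces for aggregation and the capillary scans for sticking.

5. Plot the two duplexes together at each salt concentration. Where both curves level off, divide the unmethylated dissociation constant by the methylated one to obtain the fold preference. If only the methylated curve levels off, report a lower limit.

6. Stay at 150 mM if the curves are already well apart. If they separate only with more salt, take the concentration that separates them best while preserving a strong methylated-DNA response.

7. If they overlap throughout, verify the protein and duplexes. Then try less DNA, unlabeled competitor DNA or another construct. Competitor is not a proven substitute for salt.

Hold the order until you have all six curves, and report the preference together with the NaCl concentration you select.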